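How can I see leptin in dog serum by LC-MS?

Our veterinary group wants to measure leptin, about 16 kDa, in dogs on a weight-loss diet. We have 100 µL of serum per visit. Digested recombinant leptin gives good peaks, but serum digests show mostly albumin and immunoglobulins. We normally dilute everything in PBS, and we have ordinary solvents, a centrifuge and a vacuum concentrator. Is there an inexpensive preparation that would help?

Best answer: Precipitate the abundant proteins with acetonitrile, and replace your PBS with pure water. Albumin and its companions come down between roughly 50% and 60% solvent, while small proteins can stay dissolved a little beyond that. Added salt makes the small ones fall out earlier, so you could discard leptin with the pellet. Retreating to 50% leaves more albumin. Skip urea too, since acetonitrile already partly unfolds proteins and urea may keep albumin soluble.

Mix 100 µL of serum with 100 µL of water, then 300 µL of acetonitrile to reach 60%. Bath-sonicate for 10 minutes at 20 °C, spin at 12,000 × g for 10 minutes, and vacuum-dry the supernatant for digestion.

The evidence on salt is qualitative, so first try 45–70% in five-point steps on spare dog serum. Examine pellets and supernatants by stained gel and leptin immunoblot, and take the lowest percentage that clears albumin while keeping leptin. Measure recovery by spiking intact leptin before versus after precipitation. Levels near 1 ng/mL may also require size exclusion.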